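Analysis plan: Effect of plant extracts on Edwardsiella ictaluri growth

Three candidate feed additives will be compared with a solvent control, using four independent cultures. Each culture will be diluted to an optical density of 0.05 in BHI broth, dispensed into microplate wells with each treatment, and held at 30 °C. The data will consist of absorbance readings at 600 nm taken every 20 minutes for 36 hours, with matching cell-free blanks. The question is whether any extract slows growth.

Use ordinary BHI broth and analyse the growth curves in the standard way. The medium becomes a concern when this species is counted on BHI agar, where it can form patches and where bovine liver catalase at 100 U/mL restores separate colonies. Here, all measurements come from well-inoculated liquid cultures. No isolated cell has to found a colony, so that problem gives no reason to supplement the broth.

Subtract the matching blank from each reading, since the extracts may absorb light themselves. Plot the natural logarithm of corrected absorbance against time and fit a line to the exponential phase, choosing that interval by the same rule for every well. Its slope is the growth rate. Average any duplicate wells so that each independent culture contributes one rate per treatment.

Compare rates by analysis of variance with culture as a block, followed by Dunnett's comparisons against the solvent control. Report differences with 95% confidence intervals. Describe any reduction as slower growth, because turbidity does not establish killing.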